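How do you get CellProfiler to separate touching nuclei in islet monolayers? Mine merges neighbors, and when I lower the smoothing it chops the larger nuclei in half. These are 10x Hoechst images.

Try declumping by shape, with smoothing and seed spacing set separately. Hoechst has bright patches within nuclei, so intensity declumping with little smoothing can mistake one large nucleus for two. In the advanced settings of IdentifyPrimaryObjects, choose Shape for both distinguishing clumped objects and drawing dividing lines. Turn off automatic smoothing, automatic maxima spacing and the lower-resolution speedup, which hurts with small nuclei.

Measure a dozen nuclei first, including the extremes. If a typical one is 10 pixels across, start with an allowed diameter of 6 to 20, a smoothing filter of 4 and a minimum distance between maxima of 6 or 7, scaling these to your measurements. Raise that distance a pixel at a time if large nuclei split, and lower it if neighbors merge. Fill holes after both thresholding and declumping, because holes cause false splits.

Shape needs a visible waist between nuclei, so check the outlines in Test Mode. If they extend into the haze around clusters, the threshold is too generous. Try adaptive two-class Otsu with a window of about 50 pixels and a correction factor of 1.1 to 1.2, setting the lower bound just above background. If the outlines are tight but packed nuclei have no waist, go back to Intensity, keep the smoothing modest, and use the minimum distance to prevent splitting.

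Should dense patches still fail, switch to StarDist's pretrained fluorescent nuclei model through the RunStarDist plugin, or use Cellpose. Both usually handle crowding and mixed sizes better, and upscaling twofold can help with very small nuclei. If you can't separate them by eye either, turn off any camera binning or reimage at 20x.

Before running the batch, compare against hand counts in a few sparse and dense fields from both control and treated wells, then lock the settings. If you're scoring proliferation, inspect the labeled nuclei especially, since replicating cells tend to have larger nuclei and splitting them inflates the result.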